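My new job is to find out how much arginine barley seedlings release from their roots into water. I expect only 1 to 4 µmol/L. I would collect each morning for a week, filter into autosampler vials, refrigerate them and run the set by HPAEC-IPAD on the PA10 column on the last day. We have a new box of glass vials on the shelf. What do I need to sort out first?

The vials come first. Unwashed glass adds a peak on top of arginine, roughly 0.6 µmol/L at once and 2.4 after a week in the fridge. My oldest samples would gain most, so steady release could look like a decline. I can't assume our brand behaves like the one supplier's glass this is known for on the PA10, so I'll inject water from glass and polypropylene, fresh and after seven days, next to a low standard. I'll collect into polypropylene and use it for standards and blanks too.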